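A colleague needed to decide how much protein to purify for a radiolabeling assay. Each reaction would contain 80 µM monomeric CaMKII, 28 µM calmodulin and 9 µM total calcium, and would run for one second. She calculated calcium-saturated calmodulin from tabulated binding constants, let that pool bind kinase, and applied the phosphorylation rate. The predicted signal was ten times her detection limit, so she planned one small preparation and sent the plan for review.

The preparation should wait, because the signal may fall around tenfold below detection. Her calculation assumes that calmodulin loading is at equilibrium. With limiting calcium and a one-second reaction, that can overstate product a hundredfold or more. The likely cause is that the N-lobe loses calcium quickly, the C-lobe fills slowly, and the few ions are scattered among many molecules. Leaving out binding by partly loaded calmodulin may look conservative, but it buys only a three- to fourfold margin.

She should redo the forecast with mass-action kinetics for all nine combinations of lobe occupancy, both free and attached to kinase, drawing on one conserved calcium pool. Paired subunits should phosphorylate at about 1 per second with full calmodulin, and at 0.05 to 0.1 per second with one full lobe. Fully loaded species must never total more than 2.25 µM.

The minimum reaction volume is then the detectable amount divided by the new product concentration. Since the correction has not been confirmed experimentally, she should run one pilot reaction before scaling the purification.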